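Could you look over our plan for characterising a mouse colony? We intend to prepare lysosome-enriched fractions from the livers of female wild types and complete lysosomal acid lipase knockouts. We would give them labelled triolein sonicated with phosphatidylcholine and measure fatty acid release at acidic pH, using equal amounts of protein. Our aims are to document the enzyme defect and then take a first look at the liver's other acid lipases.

Change the emulsion before you start. On phosphatidylcholine (PC) alone, your knockouts will look nearly normal. Adding negatively charged phosphatidylinositol (PI) favours lysosomal acid lipase over the other acid lipase activity and makes the defect visible.

For your first aim, combine 300 µM triolein, 10 µCi/ml tritiated triolein and 45 µM PC/PI at 3:1 by moles. Sonicate the dried lipids in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin. Mix 100 µl with an equal volume of fraction holding 50 µg of protein. After an hour at 37 °C, extract the fatty acid and count it. Blot both genotypes for lysosomal markers too, since knockout preparations are less enriched.

For your second aim, PC alone is usable, but it does not exclude lysosomal acid lipase. Expect its inhibitor, Lalistat 2, to remove around three quarters of the wild-type signal. Run parallel tubes with vehicle, 20 µM Lalistat 2 and 20 µM orlistat, which blocks nearly everything. Assign to the other lipases the activity that survives Lalistat but yields to orlistat.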